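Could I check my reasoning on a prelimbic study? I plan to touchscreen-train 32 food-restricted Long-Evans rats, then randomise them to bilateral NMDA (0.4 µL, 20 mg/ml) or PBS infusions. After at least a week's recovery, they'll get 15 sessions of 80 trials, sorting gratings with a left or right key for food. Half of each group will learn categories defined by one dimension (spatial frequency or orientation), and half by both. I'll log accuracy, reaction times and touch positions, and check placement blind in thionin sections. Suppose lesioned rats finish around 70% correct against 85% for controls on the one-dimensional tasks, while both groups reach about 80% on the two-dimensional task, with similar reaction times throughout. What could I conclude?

You could conclude that prelimbic cortex contributes to learning categories defined by one dimension, but is largely dispensable for your two-dimensional task, provided the lesion-by-task interaction holds with eight rats per group.

Could the lesioned rats just be slower, less hungry or worse at seeing gratings? That should also hurt the two-dimensional task, which uses the same kind of stimuli, responses and reward. Yet they match controls there, at 80%, where there's plenty of room to see a drop, and their reaction times are normal. So a general impairment doesn't fit. I'd read this as difficulty attending to the relevant dimension while ignoring the other, or forming a rule around it.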